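A hasty reader of a brain imaging report might take connectivity that is unrelated to head motion as proof of clean data. But corrupted frames are deleted first, and motion is averaged over the survivors. Connectivity can still depend on how many frames each person lost, which that average never records.

Lipid cleanup has a comparable blind spot. Washing a methanol extract with hexane removes fat, but also carries off some ceramides, particularly as water is added, while phospholipids stay. The cleaned extract understates one class. In both cases removal falls unevenly, and inspecting what remains won't reveal it.

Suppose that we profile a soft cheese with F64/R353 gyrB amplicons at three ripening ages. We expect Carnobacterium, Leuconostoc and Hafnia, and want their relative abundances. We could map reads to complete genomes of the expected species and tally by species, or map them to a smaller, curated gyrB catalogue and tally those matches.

The catalogue acts as a cleanup, and excellent match scores among its retained reads would say nothing about the rejects. As with lipid classes, some taxa stand to lose more than others, probably leaving Hafnia too prominent. Unlike corrupted frames, though, these rejects may be sound data that we can restore.

In meat, these primers draw 60–95% of the reads of many Firmicutes from the paralogue parE, whereas Proteobacteria such as Hafnia give only gyrB. Suspect the same in cheese, and take the genome route.

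1. Use several genomes per species, and label each hit as gyrB or parE.
2. Measure each species' parE share to see what the catalogue would lose.
3. Divide each species' gyrB plus parE reads by all reads of both genes, without halving.
4. Check the summed profile against a mock community of cheese isolates.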